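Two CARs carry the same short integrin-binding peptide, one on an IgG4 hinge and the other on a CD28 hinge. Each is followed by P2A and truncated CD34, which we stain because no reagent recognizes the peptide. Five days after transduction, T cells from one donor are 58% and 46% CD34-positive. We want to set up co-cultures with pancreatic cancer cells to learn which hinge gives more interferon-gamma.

Start with what produces each signal. Among N cells, a fraction f is transduced, and each of those holds an average amount c of CAR. Total CAR is Nfc. Matching CD34 counts equalizes Nf but leaves c unknown. Since P2A yields separate proteins, c can approach zero for just one construct while CD34 looks healthy. That expression failure would pass for a hinge effect.

So measure c before matching. Lyse about five million cells per culture, including untransduced cells, and blot equal protein under reducing conditions for cytoplasmic CD3ζ. Native CD3ζ runs near 16 kDa, and the CAR is an additional, heavier band. Unsaturated CAR signal scales with Nfc and GAPDH with N, giving:

c ∝ CAR signal ÷ GAPDH signal ÷ f.

Here f is 0.58 or 0.46. The estimate is rough, has no validated cutoff and does not establish surface display.

If the values are similar, dilute the first culture to 46% with untransduced cells and count effectors by CD34. If they differ substantially, the comparison is confounded. If one band is nearly absent, sequence that plasmid and retest without the marker cassette before blaming its hinge.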